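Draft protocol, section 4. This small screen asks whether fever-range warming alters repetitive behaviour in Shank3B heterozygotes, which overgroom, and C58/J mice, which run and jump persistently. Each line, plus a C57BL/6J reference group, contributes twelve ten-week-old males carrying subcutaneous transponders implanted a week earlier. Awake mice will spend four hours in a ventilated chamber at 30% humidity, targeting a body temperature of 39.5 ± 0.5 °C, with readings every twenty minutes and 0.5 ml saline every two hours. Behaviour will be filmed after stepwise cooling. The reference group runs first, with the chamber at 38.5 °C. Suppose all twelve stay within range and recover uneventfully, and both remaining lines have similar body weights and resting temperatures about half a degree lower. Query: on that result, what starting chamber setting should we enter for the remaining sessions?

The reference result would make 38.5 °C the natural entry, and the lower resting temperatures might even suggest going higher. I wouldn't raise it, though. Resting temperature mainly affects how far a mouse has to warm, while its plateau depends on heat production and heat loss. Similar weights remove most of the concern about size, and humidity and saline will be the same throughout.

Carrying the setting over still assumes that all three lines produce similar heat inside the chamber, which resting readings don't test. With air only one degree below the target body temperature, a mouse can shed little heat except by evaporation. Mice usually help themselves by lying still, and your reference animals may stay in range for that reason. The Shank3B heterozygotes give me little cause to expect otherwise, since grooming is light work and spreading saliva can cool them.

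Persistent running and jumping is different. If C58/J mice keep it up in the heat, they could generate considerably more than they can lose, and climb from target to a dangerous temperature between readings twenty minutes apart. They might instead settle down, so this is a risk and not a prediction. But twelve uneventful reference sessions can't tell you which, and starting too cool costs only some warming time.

I could try a small reduction and rely on the transponders, but a high reading arrives only once a mouse is already too hot, and the chamber then takes time to cool. The opening setting has to be safe for the very first animal. Nothing in the weights, resting temperatures or reference traces tells me where that setting lies.

Here the answer rests on limited experimental evidence about the strain, and no argument from heat balance would have produced it. C58/J mice can settle about six degrees above the surrounding air when at this target, compared with about one degree for C57BL/6J. Activity may explain that, though it is unproven. A chamber only two or three degrees below the reference setting could thus still overheat them.

I would enter 33.5 °C for C58/J and keep 38.5 °C for the Shank3B heterozygotes, which warm much like the reference strain. Because the exact figure may shift between chambers, run two C58/J mice first with readings every five minutes, going up by half a degree only if they level off below range. Take out and cool any mouse that shows distress or reaches 40.5 °C. Use the setting that holds both in range for the rest of that line.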